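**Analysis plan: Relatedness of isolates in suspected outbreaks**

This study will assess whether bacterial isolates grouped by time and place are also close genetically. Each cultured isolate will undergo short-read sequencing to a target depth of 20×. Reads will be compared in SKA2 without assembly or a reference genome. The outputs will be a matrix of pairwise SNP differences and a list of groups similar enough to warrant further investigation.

Most analysts would begin with the default build, which demands five copies of every k-mer. At 20×, this can erase over half of the genuine SNPs and merge separate strains into apparent outbreaks.

We will therefore let the observed counts determine the filter. After running `ska cov` at our chosen k, with the least covered samples included, we will check the fit and locate the valley between erroneous and genuine k-mers. That count, likely 3, will be passed to `ska build --min-count`. Groups will be defined from this build, which should recover about nine SNPs in ten.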